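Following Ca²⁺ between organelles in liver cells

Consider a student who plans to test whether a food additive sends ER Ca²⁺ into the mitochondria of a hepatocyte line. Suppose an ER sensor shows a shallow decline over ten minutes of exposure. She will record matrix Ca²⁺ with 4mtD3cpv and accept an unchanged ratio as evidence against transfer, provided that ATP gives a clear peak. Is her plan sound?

The plan can establish a rise, but it cannot yet support a negative conclusion. ATP tests the response to a large transient, which says little about a small change spread over minutes. In a cultured cardiac line, a slow drug-induced leak can leave 4mtD3cpv flat while raising the signal of mito-R-GECO1, despite a working ATP control. The higher affinity of mito-R-GECO1 is the likely reason. Whether liver cells show the same disagreement has to be checked.

The student should put each probe on sister coverslips and apply the additive during recording. Each red trace is divided by its own baseline and compared with a time-matched vehicle, since there is no ratiometric correction for drift. She also needs a matrix pH control, because R-GECO1 is pH-sensitive. A response confined to this probe counts as Ca²⁺ once pH is excluded or uniporter blockade removes it.

For resting levels, large peaks and any response it already detects, 4mtD3cpv remains appropriate. She should report no detectable transfer only if neither probe responds over a range of doses that release ER Ca²⁺.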